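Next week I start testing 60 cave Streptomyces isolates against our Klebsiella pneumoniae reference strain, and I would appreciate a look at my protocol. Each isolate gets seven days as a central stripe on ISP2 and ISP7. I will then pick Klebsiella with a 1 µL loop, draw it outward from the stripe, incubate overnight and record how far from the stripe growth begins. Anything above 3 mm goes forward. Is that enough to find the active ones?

Your cutoff could reject active isolates. Klebsiella sometimes grows beside the stripe yet is inhibited beyond it, which your protocol would score as zero. Watch ISP7 especially, although evidence is too sparse to rule out other media. I would proceed this way.

1. Replace the loop with an evenly applied swab of 0.5 McFarland suspension, because a fading loop stroke resembles remote inhibition. Use the longest streaks that fit, spaced about 2 cm apart, and mark their ends.
2. Prepare matching replicates without Streptomyces on equally aged plates of both media. Require even growth, and let their variability define meaningful thinning.
3. Most importantly, score the full streak against those controls. Log where every bare or weakened stretch starts and stops, subtract to get its length, and keep separate totals for each kind.
4. Advance isolates with distant inhibition too, noting whether growth near the stripe is confluent or scattered, since single colonies may be resistant variants.
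5. Confirm them with fresh inoculum and a reversed stroke. Real zones should reappear in about the same place.

Reserve "inactive under these conditions" for streaks that look like controls everywhere.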